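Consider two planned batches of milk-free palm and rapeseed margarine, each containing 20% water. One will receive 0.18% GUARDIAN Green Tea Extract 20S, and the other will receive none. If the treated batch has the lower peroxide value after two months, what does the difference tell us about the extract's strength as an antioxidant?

Write peroxide value as P(extract, pH). Catechins' weak acidity suggests that only the first variable changes, but this extract shifts such margarine's water from roughly pH 8 to roughly 4. The observed difference is therefore:

P(with, 4) − P(without, 8) = [P(with, 4) − P(without, 4)] + [P(without, 4) − P(without, 8)].

The first bracket is the extract's effect at equal pH. The second is acidity's effect, whose size is unsettled. Separating them requires an acidified blank. So dissolve the extract in process water at 1.8 g per 0.2 L, measure its pH, and compare against a third, extract-free batch adjusted to that reading.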